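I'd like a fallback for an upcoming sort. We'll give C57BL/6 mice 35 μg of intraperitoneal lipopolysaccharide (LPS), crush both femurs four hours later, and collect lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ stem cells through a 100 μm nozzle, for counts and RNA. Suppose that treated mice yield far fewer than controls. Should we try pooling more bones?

First consider that your yield depends on treated cells keeping their usual appearance. When an insult removes an identifying signal, cells seem scarce while still present. Imaging has a similar trap: high doses of the drug FDI-6 leave many cells without visible nuclear staining, for unexplained reasons, and nuclear counts miss them.

For you, that signal is CD201, which LPS lowers substantially by four hours. Pooling would just collect more of a biased subset and leave the false depletion in place.

Instead, put Sca-1 in the gate, and count and sort live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells from both groups. Evidence is limited, but those numbers remain stable under your conditions. Report CD201 separately against a fluorescence-minus-one control, and your missing cells should turn up on its negative side.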